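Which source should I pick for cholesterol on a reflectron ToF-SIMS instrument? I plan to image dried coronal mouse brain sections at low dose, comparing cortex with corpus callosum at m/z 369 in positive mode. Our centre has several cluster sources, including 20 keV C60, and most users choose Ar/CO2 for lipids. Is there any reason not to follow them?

Yes. You need cortex, so begin with water clusters, which show cholesterol in grey and white matter alike. On the J105, dried mouse brain gives less m/z 369 with soft 70 keV Ar/CO2 than with 40 keV C60, and cerebellar grey matter almost vanishes. That ranking isn't established for your instrument. C60 results also vary by lab, and at 20 keV it can nearly miss grey matter.

Compare water with Ar/CO2 on adjoining fresh areas of spare cortex, dose-matched in positive mode. If water wins by much more than the areas vary, drop Ar/CO2 for this job.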